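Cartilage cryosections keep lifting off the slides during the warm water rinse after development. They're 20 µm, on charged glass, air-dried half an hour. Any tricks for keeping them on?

The likeliest problem is too little drying, as cartilage swells when wet and grips charged glass poorly. Dry the sections under a fan for at least two hours, or overnight at room temperature, and cut at 10 to 12 µm if your signal allows. Make sure they lie flat, because water gets under any wrinkle.

I would also switch to slides subbed with 0.5% gelatin and 0.05% chrome alum, dried overnight before use. The chrome alum hardens the coating so that it survives warm water. If the tissue is unfixed, ten minutes in 4% formaldehyde after drying helps, provided your target tolerates it.

The rinse itself may be finishing them off, so use several changes of still water, lowering the rack gently. If the warmth is there to remove a protective gelatin coat, keep it at about 37 to 40 °C for only as long as needed. Otherwise, use room temperature water.

Try spare sections on charged and subbed slides, both dried overnight, with a negative control to check that the coating adds no silver background. If both still lift, stain the sections free-floating and mount them afterwards, which is usually manageable at 20 µm. For very fragile or calcified samples, adhesive cryofilm is the better fallback.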